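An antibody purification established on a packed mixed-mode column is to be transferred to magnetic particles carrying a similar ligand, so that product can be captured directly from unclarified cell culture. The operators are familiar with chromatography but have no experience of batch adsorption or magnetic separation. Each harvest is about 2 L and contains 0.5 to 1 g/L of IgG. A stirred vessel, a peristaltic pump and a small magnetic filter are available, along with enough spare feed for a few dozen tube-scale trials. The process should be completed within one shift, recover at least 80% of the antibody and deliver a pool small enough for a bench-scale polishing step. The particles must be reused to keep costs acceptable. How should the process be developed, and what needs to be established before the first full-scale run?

Develop it in tubes with real, unclarified feed, then rehearse at about 200 mL on the actual equipment. The column buffers are a starting point, but its capacity will not transfer, because a stirred batch is a single equilibrium stage. Capturing 95% depends on the loading at only 0.025 to 0.05 g/L free IgG. If that were 30 mg/g, the richest harvest would need about 65 g of particles.

Establish these before scaling up:

- Use about twelve tubes to set particle dose and contact time, sampling from 5 to 60 minutes.
- Spend another twelve on washing and elution, at the particle concentration you will use at scale, since thicker slurries release less per step. Expect two or three of each, measure the actual slurry pH, and neutralise promptly. If the ligand is mercaptoethylpyridine (MEP), a dilute column eluent can leave most IgG bound, and stronger acetate may help more than a lower pH, at some cost in purity. This doesn't hold everywhere, so compare 0.05, 0.25 and 0.5 M at pH 4. Check host cell protein, aggregates, conductivity and pool volume against the polishing step's limits.
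- Take one portion through at least five cycles with cleaning, using 0.1 M sodium hydroxide if the particles tolerate it. Track capacity, carryover and particle loss.
- Measure the filter's holding capacity, usable flow and particle release early, since these are the likeliest bottlenecks. An undersized filter means several cycles per harvest.

The timed rehearsal should show at least 85% recovery for margin, with little cell lysis from pumping. Let the operators practise resuspension in buffer, since clumps wash and elute badly. Filter the pool before polishing, ultrafilter it if too large, and keep the depleted harvest until assayed so missed antibody can be recaptured.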